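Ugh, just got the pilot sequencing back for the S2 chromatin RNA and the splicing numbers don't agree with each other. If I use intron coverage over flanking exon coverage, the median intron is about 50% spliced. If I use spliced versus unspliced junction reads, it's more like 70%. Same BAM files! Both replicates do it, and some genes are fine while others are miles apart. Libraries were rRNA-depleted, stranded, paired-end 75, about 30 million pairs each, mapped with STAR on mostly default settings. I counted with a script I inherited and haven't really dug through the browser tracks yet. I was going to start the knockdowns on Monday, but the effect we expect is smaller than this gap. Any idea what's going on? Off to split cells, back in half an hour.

I suspect the coverage estimate is skewed by intronic reads that aren't unspliced pre-mRNA, especially as only some genes disagree. I'd check in this order.

1. Introns may contain snoRNAs, nested genes, repeats, alternative exons or excised lariats. View ten of the worst genes by strand, mask overlapping features and use median coverage.

2. The script may miscount. Check that it treats strand correctly (dUTP libraries are reverse-stranded) and doesn't count spliced gaps as coverage, as bedtools does without -split. The two unspliced boundary counts should be averaged.

3. Nascent coverage slopes downward along genes and long introns, and partly transcribed introns add signal before they can be spliced. If the gap grows with intron length, compare just the 25 bases on either side of the 3' splice site. Any excised introns left on the washed chromatin would still add coverage there, but not reads crossing the splice site.

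For the knockdowns, I'd use spliced reads over spliced plus unspliced reads at the 3' splice site, requiring the same overhang of about eight bases for both and at least 20 reads per intron. SPLICE-q would give you an independent check on the script.

Go ahead on Monday, since all of this can be fixed in the analysis. Your sensitivity depends on replicate scatter within one metric, so compare that with the expected effect, and add replicates or depth if they're close.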